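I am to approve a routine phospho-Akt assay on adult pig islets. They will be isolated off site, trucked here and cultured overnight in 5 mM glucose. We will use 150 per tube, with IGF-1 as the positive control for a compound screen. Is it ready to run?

I notice that these cells undergo a lot just before their normal signalling is judged. Preparation can provoke responses that erase the thing being measured. Harsh ribosome-stalling treatment, intended to preserve protein associations, can instead reduce them, probably through a stress response. Isolation and trucking might similarly flatten my control and make useful compounds look inactive.

Shipped human islets can resist insulin and IGF-1 without donor diabetes, partly through mTOR/S6K1 feedback, possibly from handling. Reports are mixed even there, and for pigs I have only a suspicion.

I'll first compare vehicle, 100 ng/mL IGF-1, mTOR-damping MSDC-0160, and both for 90 minutes, borrowing trial doses of 10, 20 and 50 µM. If ligand alone reproducibly raises Thr308 and Ser473, the plan stands. If only the combination does, that becomes my control.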